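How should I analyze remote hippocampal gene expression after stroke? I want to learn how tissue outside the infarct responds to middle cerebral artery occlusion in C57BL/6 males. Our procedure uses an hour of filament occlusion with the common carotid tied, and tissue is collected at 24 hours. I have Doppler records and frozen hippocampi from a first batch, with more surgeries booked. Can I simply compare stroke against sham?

Best answer: Your hippocampi may themselves be infarcted. In roughly half of this strain, the posterior cerebral artery depends on carotid flow, so even temporary closure can injure them directly and about double the lesion. Your Doppler records cannot exclude that.

For the remaining surgeries, insert through the external carotid stump with the common and internal carotids open. Temporarily tie the pterygopalatine artery to curb collaterals, and use a 1.5 mm coating to avoid obstructing the posterior artery.

Findings vary across labs, so confirm hippocampal sparing histologically before calling any expression change remote.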